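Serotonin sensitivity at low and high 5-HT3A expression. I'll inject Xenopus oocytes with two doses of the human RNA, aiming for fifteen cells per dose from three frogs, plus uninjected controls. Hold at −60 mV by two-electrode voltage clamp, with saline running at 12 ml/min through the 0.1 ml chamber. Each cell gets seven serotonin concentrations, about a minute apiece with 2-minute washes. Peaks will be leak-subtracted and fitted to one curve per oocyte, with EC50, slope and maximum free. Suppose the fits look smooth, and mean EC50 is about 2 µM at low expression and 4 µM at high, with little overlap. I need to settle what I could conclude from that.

At face value, high expression halves serotonin sensitivity. Could rundown over seven applications fake that? With ascending concentrations, it would depress the top of the curve and lower the fitted EC50. However, both groups share the schedule, so similar fractional losses would shift both alike, and each wash passes about 240 chamber volumes. For a curve as steep as 5-HT3A's, halving EC50 would require losing roughly half or more of the late response in one group alone. That should produce sagging plateaus, which the smooth fits argue against. The reading holds: high-expressing oocytes need about twice as much serotonin for a half-maximal response, by a mechanism still to be determined.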